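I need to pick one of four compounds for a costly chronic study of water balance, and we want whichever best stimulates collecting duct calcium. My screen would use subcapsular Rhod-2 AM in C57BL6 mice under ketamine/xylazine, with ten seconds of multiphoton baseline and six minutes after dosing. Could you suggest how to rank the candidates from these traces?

Your ten-second baseline stands out beside six minutes of response. Some duct cells generate roughly threefold peaks unaided, and the longer window will catch more, so an inert compound could win. Record six minutes on each side of dosing and include vehicle mice.

Fix the loading too, because subcapsular dye leaves these ducts nearly blank even with sulfinpyrazone. Give 10 µM Rhod-2 AM through a micropuncture pipette at 5–10 nl/min for 15–20 minutes. Advance the compound whose increase over baseline in peak size or frequency most clearly exceeds vehicle.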